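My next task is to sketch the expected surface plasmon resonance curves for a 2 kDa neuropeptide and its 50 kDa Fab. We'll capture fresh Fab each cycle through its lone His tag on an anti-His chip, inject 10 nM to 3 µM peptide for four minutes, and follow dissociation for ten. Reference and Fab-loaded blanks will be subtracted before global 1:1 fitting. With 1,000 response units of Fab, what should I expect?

Regeneration damage to the Fab is the obvious fear, but each cycle gets a fresh supply. I'm less sure that the layer I start with is the one I finish with. Weakly held deposits can shift when something is run over them, spoiling predictions that treat them as fixed. Some bacterial antimicrobials give scattered patches of inhibition where one would draw a neat disc, probably because the poured agar relocates them.

My neat drawing would plateau at up to 40 units and decay to zero. But shedding only 10 units of Fab would remove a quarter of that. Antigen binding can apparently provoke such shedding from this kind of capture, and peptide-free blanks won't subtract it. So I should allow for upper curves that crest, sag and end negative, with a global fit overstating kd.

If that pattern strengthens with concentration and the reference isn't binding peptide, I'll fit the phases apart. I'll keep association only as far as its plateau, taking ka from the slope of observed rate versus concentration. For dissociation I'll use an exponential with a floating offset, timed from the injection's end. Then I'll calculate KD = kd/ka and report the cuts, noting that some bias may remain.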